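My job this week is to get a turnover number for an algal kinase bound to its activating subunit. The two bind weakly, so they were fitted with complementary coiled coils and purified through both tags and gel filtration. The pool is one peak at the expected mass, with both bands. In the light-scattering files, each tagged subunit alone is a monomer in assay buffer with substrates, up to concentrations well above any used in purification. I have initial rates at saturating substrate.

Before I divide by concentration, is there anything else in this peak that could be doing the work? A tethered, doubly purified pair can still be heavily mixed with a homodimer when one subunit binds itself strongly, as EGFR does once EGF is added. The two dimers can then run together, and the bulk rate averages them. In that situation I would have to measure composition before assigning the activity.

Here, though, each subunit stays monomeric on its own, with its coil attached, with substrates present and at higher concentrations than we ever use. There is no competing homodimer to carry along. The peak at the combined mass can reasonably be read as the heterodimer, and I have no reason to build interface mutants or subtract a second rate.

I'll measure protein concentration using the summed extinction coefficients, subtract the no-enzyme background and confirm that the rate scales with the amount of enzyme. Then I'll divide the saturating rate by the concentration of complex and report it, with replicate error, as turnover of the tethered heterodimer.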